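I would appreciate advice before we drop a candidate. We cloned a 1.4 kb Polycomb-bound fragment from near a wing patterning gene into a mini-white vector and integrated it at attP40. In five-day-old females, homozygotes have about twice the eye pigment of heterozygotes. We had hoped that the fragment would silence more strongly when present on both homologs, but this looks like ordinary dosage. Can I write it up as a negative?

Most people would first compare that increase with the doubling expected from two copies. However, mini-white alone can rise far more than twofold, depending on the site. If yours rises sixfold, your doubling hides threefold pairing-sensitive silencing (PSS). Until you know that baseline, report the pigment values and leave PSS undetermined.

1. Obtain the identical vector without the fragment at attP40. Baselines are too sparsely measured to borrow one.
2. Raise heterozygotes and homozygotes of both lines together. Make replicate extracts from five-day-old females, using 30 to 50 heads each.
3. Divide the test line's heterozygote/homozygote pigment ratio by the empty vector's ratio, carrying through all four errors. A result clearly above 1 indicates PSS, while one near 1 indicates little or none.
4. Report the four pigment values and the control/test ratio for each zygosity.

If you find PSS, cross both lines into a Polycomb mutant background, including transgene homozygotes. Only the test line should darken. If you find none, try other sites, each with its own control, before dropping the fragment.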